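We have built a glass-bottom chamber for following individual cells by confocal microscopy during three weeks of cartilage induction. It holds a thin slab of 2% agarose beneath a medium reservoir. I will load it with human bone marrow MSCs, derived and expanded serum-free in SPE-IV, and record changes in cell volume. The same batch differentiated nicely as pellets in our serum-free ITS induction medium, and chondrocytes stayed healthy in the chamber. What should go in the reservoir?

Most people would fill it with the pellet medium unchanged. Yet once these MSCs are scattered through agarose, that medium may leave them dead by day 10, however healthy chondrocytes look in the same chamber. Use your induction recipe with SPE-IV at 5% of the final volume for all three weeks, which helps the cells survive without blocking differentiation. Treat that percentage as a lightly tested starting point. Before the long imaging run, set up supplemented and unsupplemented chambers and compare live/dead staining in the intact slabs after ten days.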